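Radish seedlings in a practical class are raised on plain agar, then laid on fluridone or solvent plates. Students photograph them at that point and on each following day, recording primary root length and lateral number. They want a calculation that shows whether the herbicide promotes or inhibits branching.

Every root consists of a length A present at transfer and a length B added later. If these carry a and b laterals, the total is a + b and whole-root density is (a + b)/(A + B).

In Arabidopsis, fluridone raises a, apparently through a passing surge of auxin, while lowering both b and B. Writing Δ for treated minus control, the change in total is Δa + Δb. These terms have opposite signs, so their sum can be zero despite two real effects. Density can then rise as B shrinks, making the entire response look like a length artefact. Measuring b alone discards the positive term.

It follows that Δa and Δb must be estimated separately. Locate the original tip from the first photograph, count emerged laterals on each side, and subtract the corresponding solvent means. Report A and B alongside. Because Δa involves no division, a positive value means additional laterals.

Plot both differences daily, looking particularly at days three and four. These curves will test whether radish shares the Arabidopsis pattern and pace.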